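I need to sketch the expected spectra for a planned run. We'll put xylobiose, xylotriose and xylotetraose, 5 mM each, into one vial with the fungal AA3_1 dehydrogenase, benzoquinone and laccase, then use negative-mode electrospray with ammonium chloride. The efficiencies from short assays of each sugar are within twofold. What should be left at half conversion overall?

I'm tempted to draw roughly half of each. But I'd be predicting a contest from individual trials, run on a different timescale. Relative rates needn't carry over, and nothing in those trials would warn me.

The constants can't tell me which way I'd be wrong. What I happen to know is that one such enzyme takes longer xylo chains several times faster in mixtures. The evidence is mostly semi-quantitative and the cause unknown. So I'll tentatively sketch mainly xylobiose remaining. Otherwise I might mistake a real preference for a bad xylobiose stock.

Similar efficiencies don't promise similar consumption, so the answer must come from this mixture. I'll sample triplicates at 1, 3 and 7 hours, with single-sugar controls at matched enzyme per reducing end. For each length, I'll pair the chloride adduct with the deprotonated acid 20 m/z below it, and take product/(product + substrate) from peak heights. That can read about 20 percentage points high midway, so I'll calibrate against chromatography before quoting a preference.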